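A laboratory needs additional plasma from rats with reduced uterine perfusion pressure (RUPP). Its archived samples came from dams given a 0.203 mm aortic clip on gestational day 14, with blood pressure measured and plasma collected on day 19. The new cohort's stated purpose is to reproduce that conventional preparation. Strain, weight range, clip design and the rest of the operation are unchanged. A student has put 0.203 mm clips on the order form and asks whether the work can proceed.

The deciding detail is that the cohort must reproduce an established preparation, with no percentage of flow to achieve.

Question 1: When would this clip be the wrong choice, and does that apply here?

Answer: It would be wrong if the design required aortic flow to fall by only 35–40% at placement. Customary clips are nearly occlusive then, so such a design needs a gap near 0.43 mm, checked with a flow probe. This laboratory has no such requirement.

Question 2: Which gap should the student order?

Answer: The student should order 0.203 mm and operate as usual. There is no need to search for a new size. Widening the clip would change the insult, might change the hypertension, and would undermine comparison with the archived plasma.

Question 3: What should be monitored and reported?

Answer: The routine checks of blood pressure, fetal survival and hindlimb function apply, because substantial fetal loss and occasional paraplegia accompany this model. The report should give the gap and surgical day and describe the restriction as severe.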